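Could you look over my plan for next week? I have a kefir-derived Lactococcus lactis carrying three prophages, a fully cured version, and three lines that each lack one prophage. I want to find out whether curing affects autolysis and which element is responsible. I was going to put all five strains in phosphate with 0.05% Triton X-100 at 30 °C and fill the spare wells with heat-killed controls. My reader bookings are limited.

Make room for buffer without detergent at 37 °C. Your Triton wells could hide an effect that works through the membrane, while plain buffer at 30 °C may lyse too few cells to show it.

1. Begin with the parent and the fully cured line, growing at least three cultures of each to OD600 around 0.6.
2. Spin at 5,000 × g for 15 minutes at 4 °C. Wash once with 50 mM potassium phosphate, pH 7.0, and resuspend in it to around 0.7.
3. Test every suspension with and without 0.05% Triton on separate 30 and 37 °C plates. If something must go, sacrifice the heat-killed controls first and keep both 37 °C treatments.
4. Measure at 15-minute intervals and compute 100 × (1 − ODt/OD0) from blanked values.
5. Weigh each condition's strain gap against culture variation, allowing for either direction, and repeat on a fresh day.
6. Take the single-loss lines into whichever condition separates the pair, then confirm your candidate by restoring it.

This pattern is known from only one strain family, so your plates must establish whether it applies.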